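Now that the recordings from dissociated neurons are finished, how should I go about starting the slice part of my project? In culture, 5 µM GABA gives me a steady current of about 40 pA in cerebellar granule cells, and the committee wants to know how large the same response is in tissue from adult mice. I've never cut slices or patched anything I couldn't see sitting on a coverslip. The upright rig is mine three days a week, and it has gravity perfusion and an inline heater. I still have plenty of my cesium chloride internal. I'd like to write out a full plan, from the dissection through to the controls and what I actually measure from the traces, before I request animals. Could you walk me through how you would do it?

I'd bath-apply GABA to granule cells in parasagittal vermis slices and measure the change in holding current. Slices have an existing tonic current and active GABA uptake, so measure both to interpret your comparison. Uptake keeps some of your dose from reaching the cell, while the tissue's own GABA already activates some high-affinity receptors, leaving fewer to recruit. Request about three practice mice and six to eight experimental ones, and borrow an experienced slicer for your first morning.

- Prepare ACSF containing (mM) 125 NaCl, 2.5 KCl, 26 NaHCO3, 1.25 NaH2PO4, 2 CaCl2, 1 MgCl2 and 25 glucose, bubbled with carbogen.
- Anesthetize, decapitate, and quickly move the cerebellum into ice-cold, bubbled sucrose cutting solution. Glue the vermis on a cut side and slice slowly at 250 µm. Recover in ACSF for 30 minutes at 34 °C, then at room temperature. If survival is poor, try cutting at 34 °C or NMDG recovery.
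- Perfuse at 2 to 3 mL/min, matching your culture recording temperature. Use the heater for a separate set near 34 °C if you want physiological values.
- Under infrared DIC, choose smooth cells 20 to 50 µm deep. Approach with 6 to 8 MΩ pipettes, keeping positive pressure until you see a dimple. Expect roughly 3 to 4 pF.
- Use your CsCl internal and culture holding potential, with 10 µM NBQX, 50 µM AP5 and 0.5 µM TTX. Record three minutes of stable baseline, GABA to plateau (allow five minutes), washout, then 10 to 20 µM gabazine.
- As controls, run ACSF-only switches, and repeat GABA with uptake blocked by 10 µM NO-711 plus 40 µM SNAP-5114, taking a new baseline first because the blockers also raise ambient GABA.

Measure mean current from event-free stretches. GABA minus baseline gives the evoked response, and baseline minus gabazine gives the resting tonic current. Compare their sum with your 40 pA too, since a small evoked response on a large tonic current may mean that ambient GABA is already doing part of the job. Report pA and pA/pF, summarized per mouse, and exclude cells whose series resistance changes over 20%.

Use a fresh slice after each drug run, and time your perfusion lag with dye beforehand.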